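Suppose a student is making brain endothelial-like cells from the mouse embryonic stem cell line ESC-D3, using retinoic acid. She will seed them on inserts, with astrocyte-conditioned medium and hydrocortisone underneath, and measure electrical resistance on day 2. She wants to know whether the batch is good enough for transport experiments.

**1. What would a day-2 verdict get wrong?**
It could condemn a good batch. The 48-hour schedule suits many human stem cell models, but these cells are still below half their final resistance on day 3.

**2. Which coating should she use?**
She should use collagen IV with fibronectin, which gives about double the resistance of laminin-511.

**3. When should she judge the batch?**
Resistance plateaus near 400 Ω·cm² around day 7. She should feed daily and assay then, within days 5–10, using inserts that reach at least 300 Ω·cm².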